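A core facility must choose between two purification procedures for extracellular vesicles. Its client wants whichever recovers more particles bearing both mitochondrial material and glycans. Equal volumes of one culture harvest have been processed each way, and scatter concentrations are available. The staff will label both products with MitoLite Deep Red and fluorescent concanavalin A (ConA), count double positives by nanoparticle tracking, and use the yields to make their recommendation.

A quick ranking after adding both dyes at once could mistake lost labeling for poor recovery.

Suppose N particles are detectable by each dye used alone. During dual staining, a fraction m remains visible with MitoLite and a fraction c with ConA. Assuming independent losses, the double-positive count is approximately N × m × c. Different targets suggest that m and c equal one, yet simultaneous ConA can drive m nearly to zero. Few events then remain, and the losses need not cancel between products.

The remedy is to keep m high. Incubate with MitoLite in the dark, add ConA without washing after about an hour, and measure at two hours. The best delay is unknown.

Single stains supply the reference for checking both factors. For each product and channel, calculate:

Positive fraction = fluorescent concentration / scatter concentration.

Retention = dual-stain positive fraction / single-stain positive fraction.

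If retention falls below one by more than replicate variation, lengthen the delay or lower ConA. Rank the procedures once retention is high and comparable in both products.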